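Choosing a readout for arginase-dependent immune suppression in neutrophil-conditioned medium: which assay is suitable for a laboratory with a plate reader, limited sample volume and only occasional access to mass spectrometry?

I would use a small T cell proliferation assay, paired with an enzymatic arginine kit sensitive to about 10 micromolar. Arginase activity alone can mislead, because depletion takes time and neutrophils can also release a T cell stimulant. Medium collected within a day can have high activity yet boost division, while suppression may need two to three days of conditioning. Check the timing in your system, measuring arginine at harvest.

BrdU ELISA reads proliferation on your plate reader. To show that suppression depends on arginase, test rescue by nor-NOHA (1 mM, present from the start of conditioning) and separately by 1 mM extra arginine, each with its own control. Rescue may overshoot the control.

The other assays suit different needs:

- A colorimetric urea assay measures enzyme capacity under ideal conditions, using only about 10 to 40 microliters per well.
- A ninhydrin ornithine assay is useful when urea background is high.
- An arginase 1 ELISA measures release, but cannot show activity.

For the urea assay, activate the sample with 10 mM manganese chloride at 55 degrees for ten minutes, incubate with arginine at pH 9.5 and 37 degrees for one to two hours, and read against urea standards at the wavelength your reagent specifies. Run two dilutions, a no-substrate blank and unconditioned medium, since serum contributes urea and sometimes arginase. A 10 kDa spin filter removes background urea while retaining the enzyme. Avoid red cell contamination, as these also contain arginase.

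Save mass spectrometry for one batched run of arginine and ornithine. Deproteinize about 20 microliters at collection and freeze it, because arginase keeps working in untreated samples.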